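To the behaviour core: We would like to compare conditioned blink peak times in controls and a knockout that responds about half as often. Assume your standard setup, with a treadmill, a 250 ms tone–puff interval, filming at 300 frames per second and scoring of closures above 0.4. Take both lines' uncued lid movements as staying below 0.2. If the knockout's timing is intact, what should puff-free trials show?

Reply: When one group supplies far fewer real events, I ask what else could be filling its sample. Any background that gets counted weighs most where the signal is rarest. With the common 0.1 threshold, little twitches at arbitrary moments pull a poor learner's onsets and peaks toward the centre of the search window. That is why such data call for an amplitude–latency plot and a model that includes trial amplitude.

For this to happen, though, the twitches must be scored. Yours stay below 0.2 and scoring begins at 0.4, so none enters either average.

With intact timing, expect both lines to peak at about the same moment, near the expected puff. The knockout will contribute fewer trials, so its estimate may be less precise. We will run the standard comparison of peak times and send you the difference with its confidence interval.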